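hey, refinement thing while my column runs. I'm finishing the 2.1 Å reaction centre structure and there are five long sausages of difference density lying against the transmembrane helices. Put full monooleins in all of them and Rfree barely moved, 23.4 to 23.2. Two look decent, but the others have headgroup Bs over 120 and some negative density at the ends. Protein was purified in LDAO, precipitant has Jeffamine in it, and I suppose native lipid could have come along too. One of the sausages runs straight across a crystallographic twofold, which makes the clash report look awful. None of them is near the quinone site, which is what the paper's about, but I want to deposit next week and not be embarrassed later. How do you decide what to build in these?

Build only as much as the density supports. I'd keep the two decent monooleins if their headgroups have sensible hydrogen-bonding partners, and trim the others to alkyl chains. Rfree is too insensitive to decide this.

Delete all five, refine, and rebuild into the omit density at about 3 sigma. Only name LDAO, Jeffamine or native lipid given distinctive density and matching contacts. Deposit anonymous chains as UNL (unknown ligand), or truncated monoolein with a remark, and leave weak scraps empty.

For the twofold, use one chain at 0.5 occupancy and check that refinement ignores contacts with its symmetry copy. If the density pinches at the axis, try a shorter chain stopping clear of it. Explain any leftover clashes to the annotator.

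Call the assignments tentative in the methods, and go ahead and deposit.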